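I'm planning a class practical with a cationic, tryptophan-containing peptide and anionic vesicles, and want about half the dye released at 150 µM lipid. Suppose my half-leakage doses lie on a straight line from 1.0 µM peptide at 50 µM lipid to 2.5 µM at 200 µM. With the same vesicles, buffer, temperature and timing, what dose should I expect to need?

A line built from equal responses invites caution, because its constants can be mistaken for measurements of the underlying binding. With leakage, the implied partition coefficient can be several times the tryptophan-derived one, perhaps because dye escape depends on later events too. Anyone wanting the amount bound should resolve the free peptide's emission at the concentrations concerned.

That error requires translating leakage into binding, which you never do. You are predicting leakage from leakage, within the calibrated range and under identical conditions. Your line rises by 0.01 µM peptide per µM lipid, so use 2.0 µM and expect about half the dye to escape.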